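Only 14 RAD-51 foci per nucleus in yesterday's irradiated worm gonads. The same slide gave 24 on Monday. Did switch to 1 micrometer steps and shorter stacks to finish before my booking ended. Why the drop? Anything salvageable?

The new stack settings almost certainly caused the drop. A RAD-51 focus appears only about 0.6 to 0.8 micrometers deep with a high NA objective, so 1 micrometer steps miss dim foci between planes and merge close neighbors. Shorter stacks also cut off the tops and bottoms of nuclei, which are about 4 micrometers across. Bleaching from Monday may have contributed a little.

To confirm, reduce a Monday stack to 1 micrometer spacing and yesterday's depth with Make Substack in Fiji, then recount. A result near 14 settles it.

There is a fair amount to salvage:

- The slide is probably fine. Keep it sealed, cold and dark, and reimage soon with Monday's settings, ideally 0.2 to 0.3 micrometer steps through whole nuclei.
- Monday's counts still stand.
- Yesterday's images can show where foci appear along the gonad, but I wouldn't pool the counts or apply a correction factor, because the loss varies between nuclei. Deconvolution won't recover the missing planes.

If properly sampled stacks still count low, suspect fading and use gonads you haven't imaged yet, or stain a fresh batch if those are dim too.

When time is tight, image fewer gonads or just the zone you score, covering only the layer of nuclei nearest the coverslip with a micrometer to spare on each side.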